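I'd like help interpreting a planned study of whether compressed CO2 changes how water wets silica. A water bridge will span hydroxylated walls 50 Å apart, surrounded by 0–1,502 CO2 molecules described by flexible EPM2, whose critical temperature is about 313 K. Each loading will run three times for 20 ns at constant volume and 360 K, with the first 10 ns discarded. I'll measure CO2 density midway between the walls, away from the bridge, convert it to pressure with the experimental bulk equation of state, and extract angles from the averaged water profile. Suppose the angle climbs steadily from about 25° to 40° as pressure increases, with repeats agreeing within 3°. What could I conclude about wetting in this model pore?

Your model's critical temperature is about 9 K above the real value of 304 K, so the experimental equation of state will not give exactly the model's pressure. Near the critical point that could distort the axis badly. At 360 K, though, both fluids are well above it, at reduced temperatures of about 1.15 and 1.18, and pressure rises smoothly with density in both. I would expect a pressure error of very roughly 10–20% at the denser loadings, and less at low density. That stretches the horizontal axis, but it cannot reorder the points or alter the angles, which come directly from the water profiles.

You could therefore conclude that compressed CO2 makes this model silica pore less water-wet. The steady 15° rise is about five times the spread between repeats, and at 40° the walls remain clearly hydrophilic. Report the angle against measured CO2 density, alongside pressures labelled as estimates from the experimental equation of state. The precise slope per MPa is approximate, but the weakening of wetting stands.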